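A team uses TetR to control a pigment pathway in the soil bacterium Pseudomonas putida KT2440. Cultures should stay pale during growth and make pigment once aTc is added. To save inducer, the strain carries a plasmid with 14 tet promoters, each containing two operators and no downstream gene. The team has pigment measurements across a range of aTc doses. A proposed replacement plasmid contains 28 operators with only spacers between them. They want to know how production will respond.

Question 1. Both plasmids have 28 operators. What change should the team expect?

Answer. They should expect the replacement to tie up more TetR. Counting alone predicts no change, but bare, separated operators are better TetR decoys than operators within intact promoters. With less free repressor, cultures should make more pigment before induction, reach half-maximal output at less aTc and show a smaller induced-to-uninduced ratio. The early pigment matters most here, because the growth phase must stay pale. Preserving the present behavior will probably take fewer than 28 bare sites.

Question 2. Why might context matter when the promoters have no genes, and how secure is the prediction?

Answer. RNA polymerase needs no coding sequence to initiate transcription, and its activity may hinder repressor binding. This mechanism has not been established, and operator spacing may play a part. The bacterial evidence is confined to TetR in E. coli, so in P. putida the ranking is an expectation to check with both architectures. No standard multiplier converts one into the other.

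Question 3. How should the team choose an array?

Answer. First, they should build both types with, for example, 6, 14 and 28 operators. Bare versions need varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator.

Second, they should calculate sites per cell by multiplying repeats, operators per repeat and plasmid copy number in this host.

Third, they should measure pigment per biomass alongside an empty-backbone strain, including zero aTc and doses lower than before.

Fourth, they should fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), in which I is dose, αk is uninduced output, k is amplitude, K is the midpoint and n is steepness. Almost flat responses yield no usable K.

Fifth, they should plot midpoint, leak and fold induction against site count and find the counts giving equal effects.

Finally, they should select the shortest adequate array, digest it after passaging to confirm its length, and use a fluorescent reporter to check variation between cells.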